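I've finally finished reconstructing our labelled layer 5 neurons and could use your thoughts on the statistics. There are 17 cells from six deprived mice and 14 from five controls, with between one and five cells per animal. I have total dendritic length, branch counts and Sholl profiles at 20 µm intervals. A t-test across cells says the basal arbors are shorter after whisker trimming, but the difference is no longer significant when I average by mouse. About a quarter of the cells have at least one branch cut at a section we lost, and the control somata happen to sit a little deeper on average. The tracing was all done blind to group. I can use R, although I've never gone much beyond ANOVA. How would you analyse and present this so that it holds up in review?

I'd use a mixed model with mouse as a random effect. The t-test across cells overstates your evidence because cells from one animal aren't independent, and the effect may well remain uncertain.

1. Load lme4 and lmerTest, then fit `m <- lmer(log(basal_length) ~ group + depth + (1|mouse), data = d)`. Use `summary(m, ddf = "Kenward-Roger")`, which needs pbkrtest and suits small samples. Show results without depth too, since deeper cells may differ regardless of trimming.
2. Analyse branch counts with the same predictors in glmmTMB, using a negative binomial model, or Poisson if they aren't overdispersed.
3. Reduce each Sholl profile to its area under the curve and model that, rather than testing every radius. Treat counts and Sholl results as secondary.
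4. Keep the truncated cells, report their number per group, and repeat the analysis without those with basal cuts. More truncation in deprived mice could mimic shortening.
5. Plot every cell, coloured by mouse, with mouse means overlaid, and average Sholl curves by mouse. State both sample sizes and the blinding.

Lead with the percentage difference and its 95% confidence interval, and report the mouse-average test alongside, especially if the model gives a singular fit. If the interval includes zero, call the shortening inconclusive. More mice would then help more than extra cells per mouse.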